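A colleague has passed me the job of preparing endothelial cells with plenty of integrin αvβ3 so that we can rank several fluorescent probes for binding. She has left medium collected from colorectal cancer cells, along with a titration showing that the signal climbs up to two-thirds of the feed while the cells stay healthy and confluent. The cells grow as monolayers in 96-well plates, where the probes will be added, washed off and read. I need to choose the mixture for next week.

Is there any reason to avoid the strongest mixture? There would be if I were growing self-assembled vessels in fibrin and needed to perfuse them a week later. In that setting, half or more conditioned medium keeps vessels sprouting and swelling until flow becomes unreliable, even as the marker improves. One then starts near a third and selects by dextran passage.

My cells, however, lie flat on the bottom of a well, and the probes reach them straight from the pipette. There is no lumen to keep open and no gel to pull away from a wall. The titration was also done in the format I will use, so it measures what I need.

I will go ahead with two-thirds. I will keep final supplement concentrations equal across wells and give control wells the same proportion of medium incubated without cancer cells, so that serum or base medium cannot explain the difference. On the assay day I will check confluence, subtract background, normalise the signal to cell number and rank the probes as planned.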